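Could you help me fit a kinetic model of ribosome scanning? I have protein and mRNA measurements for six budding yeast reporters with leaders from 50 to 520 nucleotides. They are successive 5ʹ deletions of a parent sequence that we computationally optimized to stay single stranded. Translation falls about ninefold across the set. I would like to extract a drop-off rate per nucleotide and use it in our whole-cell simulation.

Your fit would assign every loss to distance, so first establish that distance is responsible. Optimizing for single strands can enrich cytosine-rich motifs that inhibit initiation. If each copy removes a similar fraction of output, their accumulation gives the same exponential curve as drop-off. Your deletions also change the RNA where ribosomes load.

1. Count known repressive motifs in all six leaders. If counts track length, fitting cannot reliably separate the two.
2. Rebuild without those motifs or upstream start codons, checking fixed ends and joins. If you lack a list, avoid side-by-side cytosines, an unvalidated shortcut.
3. Keep about 45 cap-proximal nucleotides and the start context identical. Extend between them, checking pairing across each whole transcript.
4. Include an independent design at one length, verify transcript starts, and remeasure protein per mRNA.
5. Only then fit the natural logarithm of that ratio against length. The negative of the slope is your apparent loss per nucleotide.

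The decline may shrink to around twofold, though that benchmark is narrowly based. Even a clean slope does not prove drop-off or distinguish diffusion from a motor, and it may not describe structured natural leaders in your simulation.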